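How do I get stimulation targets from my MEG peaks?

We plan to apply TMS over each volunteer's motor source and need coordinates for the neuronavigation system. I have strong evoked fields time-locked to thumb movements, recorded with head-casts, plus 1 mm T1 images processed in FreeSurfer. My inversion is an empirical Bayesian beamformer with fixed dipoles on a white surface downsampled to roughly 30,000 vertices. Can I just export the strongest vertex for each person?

Exporting now could give you a target that shifts by several millimetres, sometimes over a centimetre, under a better-fitting orientation model. Your dipoles probably follow the downsampled surface's normals, yet cortical columns need not meet that boundary at right angles.

The useful change is to link vectors, which run from each white vertex to its pial counterpart and sit some 25° from the normals. Full-resolution or patch-averaged normals only buy about 10°, short of the 15° or so that MEG can detect, so don't expect them to help.

1. Go back to your original FreeSurfer white and pial surfaces, whose vertices already match one to one.
2. Downsample white by deleting vertices. Retain those same surviving indices in pial and reuse the triangles. Reducing each separately breaks the pairs.
3. Leave each source at its white position w, orient it as (p − w)/‖p − w‖ using its pial partner p, and regenerate the lead fields.
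4. With signs made consistent, calculate atan2(‖a × b‖, a · b) between old and new directions a and b. An average under about 15° promises little.
5. Check that cutoff by simulating patches at your SNR and inverting with directions tilted in roughly 7° increments. Your limit is where free energy drops 3 below the true model's.
6. Invert the same thumb data with each candidate and subtract the free energy obtained with downsampled normals. Tally people above 3 and below −3 separately. Use random-effects family inference to compare orientation methods, and source surfaces if you try several.
7. See how far each peak moves, then export it from the favoured model.

Support for this is slim and concerns fit, so it doesn't establish true column directions or better stimulation targets. Coarser meshes and induced activity are untested. In noisy recordings the choice hardly matters, and where a segmentation looks doubtful, consider loose orientation constraints.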